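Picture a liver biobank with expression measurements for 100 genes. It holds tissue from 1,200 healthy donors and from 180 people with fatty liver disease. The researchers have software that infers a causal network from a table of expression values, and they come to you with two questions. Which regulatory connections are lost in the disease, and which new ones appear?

Those two questions need different resampling, because the healthy group can reveal much fainter connections. Compare one graph per group, and weak shared edges will look lost in disease.

So should we cut the donors down to 180? For lost edges, no. You would suppress false differences, but you would also stop detecting real ones, and that usually costs more. Bootstrap each group at its own full size, fit a network to every resample, and calculate how often each edge appears. Rank by healthy frequency minus patient frequency.

Now turn the question around. For gained edges, the signal lives in the patients, so shrinking the healthy group sacrifices none of it. Repeatedly draw 180 donors without replacement, refit, and subtract those frequencies from the patients' bootstrap frequencies. The term you subtract tends to fall, and the ranking, judged by AUROC, is usually as good or better.

Some weak shared edges will still look lost. Simulate networks at these sample sizes to choose cutoffs, and if precision is your priority, also try full-size bootstrapping for the gains.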